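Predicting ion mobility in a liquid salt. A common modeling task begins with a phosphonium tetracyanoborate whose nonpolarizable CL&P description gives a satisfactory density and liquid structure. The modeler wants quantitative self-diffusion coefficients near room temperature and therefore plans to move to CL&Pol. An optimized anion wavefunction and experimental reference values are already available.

Simulated diffusion coefficients arise from ionic displacements, which reflect both permanent charges and the dipoles they induce. Charges adequate without polarization can therefore fail with it: CHELPG tetracyanoborate may aggregate, slowing diffusion around four to seven times. Instead, assign atomic dipole moment corrected Hirshfeld (ADCH) charges from the wavefunction, averaged over equivalent atoms and totaling −1, before introducing Drude particles. Apply Lennard-Jones well-depth scaling solely between cation and anion, or the liquid becomes much too fluid. Because the supporting evidence is narrow, verify both density and diffusion against experiment.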